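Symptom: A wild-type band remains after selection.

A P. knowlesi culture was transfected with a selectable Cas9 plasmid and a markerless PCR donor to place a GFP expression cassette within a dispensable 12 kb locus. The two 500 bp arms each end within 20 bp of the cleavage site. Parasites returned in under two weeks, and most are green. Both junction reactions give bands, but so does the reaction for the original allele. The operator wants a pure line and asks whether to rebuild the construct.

Action: Clone the existing culture. Unedited parasites commonly survive selection, because the drug selects for the Cas9 plasmid and some parasites escape cutting. PCR readily detects this minority.

Rebuilding is useful when short arms lie kilobases from the cut, as in a whole-gene deletion. The edited fraction is then lower, and extending the arms to at least 800 bp is the first remedy, ahead of adding a guide. Here both arms are within 20 bp of the cut. At that position, 500 bp already gives nearly all the benefit that longer arms would, regardless of the size of the locus.

1. Stain a sample of the recovered culture for DNA and count a few hundred parasites, using the parental line to set background fluorescence. Record the green fraction as p. Disregard counts from the first days after transfection, which include expression from unintegrated donor, and do not estimate p from band brightness.
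2. Calculate ln(0.05)/ln(1 − p) and round up. This is the number of clones needed for a 95% chance of at least one positive. If p is 0.7, the answer is three, and taking six to eight will provide spares.
3. Set up limiting dilution, seeding enough wells to obtain that many clones while most wells stay empty.
4. Expand the green clones and test both junctions. Each reaction should pair a cassette primer with a genomic primer outside the homology arm.
5. Repeat the reaction for the original allele, including parental DNA and a no-template control. Keep clones that have both junctions and no wild-type product.
6. If a well gives both edited and wild-type products, it may have received more than one parasite. Choose another well or reclone it.
7. Freeze the verified clones.

Avoid prolonged passage before cloning, since any growth cost of the insertion will let unedited parasites gain ground.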